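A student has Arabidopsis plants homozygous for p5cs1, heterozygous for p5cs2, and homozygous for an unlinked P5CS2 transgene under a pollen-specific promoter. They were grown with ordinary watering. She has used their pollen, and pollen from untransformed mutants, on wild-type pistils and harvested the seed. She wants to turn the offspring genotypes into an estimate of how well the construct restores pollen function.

First decide whether the growing conditions allow a fair test. When P5CS is driven by 35S, expression can disappear around flowering, so pollen may fail because no extra proline was made. That situation calls for 100 mM NaCl twice weekly from flowering onset, with salted controls and floral proline assays. This student's promoter is pollen-specific, so the concern about 35S does not apply. Her ordinarily watered plants can be analyzed as usual.

1. Start with meiosis. Every grain inherits p5cs1 and the transgene. Half inherit functional native P5CS2, and half inherit p5cs2.

2. Assign the first class a siring success of 1 and the second a relative success of w. Their contributions to the seed are proportional to 1/2 and w/2.

3. The mother supplies only wild-type alleles, so any p5cs2 allele in a seedling came through pollen. Assuming equal seedling survival, the carrier fraction is T = (w/2)/(1/2 + w/2) = w/(1 + w).

4. Rearrange to obtain w = T/(1 − T). Nonfunctional mutant pollen gives T = 0. Fully restored pollen gives w = 1 and T = 0.5, so half is the target.

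5. Genotype n seedlings and count the k carriers, using an assay that distinguishes the mutant allele from the transgene. Estimate T as k/n. Its standard error is approximately √[T(1 − T)/n].

6. Calculate a binomial confidence interval, using an exact one when carriers are rare. Put both limits through the formula in step 4 to get an interval for w.

7. Repeat for the untransformed fathers, whose transmission should be close to zero. A clear increase indicates rescue, and a narrow interval around one half supports essentially complete rescue.

Finally, inspect pollen shape. Full rescue should leave almost no aberrant grains, although the crosses are what establish that the grains work.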